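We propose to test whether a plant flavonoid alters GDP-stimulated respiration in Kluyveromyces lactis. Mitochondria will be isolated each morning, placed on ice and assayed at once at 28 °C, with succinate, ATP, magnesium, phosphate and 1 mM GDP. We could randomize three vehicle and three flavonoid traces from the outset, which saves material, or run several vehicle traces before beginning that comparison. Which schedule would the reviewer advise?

The choice depends on whether a newly made stock is the same at its first sampling as at its later ones. Shuffling the order helps with gradual drift. A large change that happens only once is different, because the single unusual run must land wholly in one group.

Such a change is seen in baker's yeast mitochondria, where 1 mM GDP can stimulate respiration about 2.3-fold at first, then only about 1.25-fold for hours. If your preparations do likewise, drawing vehicle first would make an inert flavonoid seem to inhibit the response by nearly 60%, and drawing flavonoid first would make it seem an activator. The evidence comes from one strain in one laboratory, and the mechanism is unsettled, so for K. lactis this is only a suspicion.

I recommend the second schedule, which also tests that suspicion. State in the proposal that each preparation's first GDP trace will be untreated and reported separately. Beginning 15–30 minutes later, repeat vehicle traces until two consecutive increments over baseline agree within your normal repeatability, logging the time since isolation. If this species shares the effect, the opening increment should stand well above them. Only then interleave flavonoid and vehicle in balanced order, and close with a vehicle trace to confirm that the level held.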